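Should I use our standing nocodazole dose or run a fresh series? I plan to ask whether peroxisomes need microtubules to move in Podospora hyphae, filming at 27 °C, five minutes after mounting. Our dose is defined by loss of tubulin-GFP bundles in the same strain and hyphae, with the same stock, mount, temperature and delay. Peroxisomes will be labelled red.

Best answer: One customary concentration will decide your result, which is risky when it was set on a more responsive target. A less responsive one can then appear wholly unaffected. In Podospora, bundles can survive 175 µM nocodazole, far above the yeast dose of 50 µM, and immediate clearance can take about 350 µM. Nobody knows why, and labs' results differ, so an imported dose needs checking against fluorescent tubulin.

Yours isn't imported, though. It is defined by that very check, under the conditions you will use, so there is no difference in sensitivity to bridge. Use the standing dose, match the DMSO in your controls, and film at five minutes as planned.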